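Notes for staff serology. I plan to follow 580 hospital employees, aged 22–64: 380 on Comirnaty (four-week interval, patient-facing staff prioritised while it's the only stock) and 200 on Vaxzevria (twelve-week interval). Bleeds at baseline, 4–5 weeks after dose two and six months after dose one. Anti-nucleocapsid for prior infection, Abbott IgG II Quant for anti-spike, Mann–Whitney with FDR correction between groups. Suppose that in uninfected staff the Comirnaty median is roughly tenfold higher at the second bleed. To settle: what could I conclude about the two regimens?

I start with what the Abbott assay sees, which is IgG binding the spike receptor-binding domain. Both vaccines encode the same ancestral domain, and this bleed is equally timed after dose two, so equivalent regimens should give similar medians.

Could unnoticed infection supply the extra signal? Patient-facing staff are more exposed, and anti-nucleocapsid testing misses some infections. But moving a median tenfold would require missed infections in a large share of the Comirnaty group, which I find implausible. Allocation could also unbalance age and sex, yet their effects in working-age adults are roughly twofold or less, and partial imbalance would contribute less still.

I would conclude that Comirnaty at a four-week interval produces substantially higher anti-spike binding IgG than Vaxzevria at twelve weeks, about tenfold in these uninfected staff, 4–5 weeks after completion. That compares the regimens as given, with product and interval together, and does not imply tenfold better protection. I would treat durability separately, because the six-month bleed falls about 22 weeks after dose two for Comirnaty and only 14 for Vaxzevria.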